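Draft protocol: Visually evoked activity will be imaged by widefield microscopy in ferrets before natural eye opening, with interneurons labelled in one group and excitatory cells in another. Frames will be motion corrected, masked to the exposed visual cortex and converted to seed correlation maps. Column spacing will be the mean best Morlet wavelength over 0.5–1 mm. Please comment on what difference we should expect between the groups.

Comments: The draft defines spacing as the output of a search that cannot come back empty. Under such a definition, patterned and unpatterned samples both receive numbers, and a statistical test will readily compare them even if one reflects only the limits of the field.

At this age, evoked interneuron activity tends to be widespread, while excitatory activity is patchy. Expect roughly 0.9 mm for interneurons and nearer 0.8 mm for excitatory cells, although these sizes rest on limited evidence and depend on the pipeline. The gap may be significant, inviting the claim that inhibitory columns lie farther apart.

Yet a map with no columns also gives about 0.9 mm, consistently, probably because the wavelets fit the mask. Add these steps before interpreting any gap:

1. Filter broadly (0.05–3.2 mm), inspect for repeating patches, and check whether correlation rebounds with distance or just falls.
2. Fill each ferret's mask with one constant correlation and apply the identical fit.
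3. Within each group, run a paired test of real against uniform wavelengths, reporting both and the confidence interval of their difference.
4. Apply the interneuron masks to clearly modular maps, whose spacing should survive if the masks are adequate.
5. Compare spacings only if both groups are patchy and depart from their nulls. Otherwise, report that evoked modular spacing could not be established in the failing group.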